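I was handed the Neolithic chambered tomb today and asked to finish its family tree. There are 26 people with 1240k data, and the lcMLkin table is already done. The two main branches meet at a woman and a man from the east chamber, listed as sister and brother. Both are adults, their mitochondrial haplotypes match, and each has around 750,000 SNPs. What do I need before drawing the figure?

Above all, I need to see where along their chromosomes these two share DNA before I fix their generations. The label rests on k0, the fraction with no allele identical by descent, and lcMLkin can overshoot enough to make a mother and son look like siblings at this coverage. Neither the frequency nor the cause is established, so I'll check the other first-degree pairs too.

Both clear 500,000 SNPs, so I'll impute them individually in GLIMPSE, run ancIBD, and plot number against summed length of segments above 12 cM for every pair. Mother and son would share almost the entire autosomal genome in a few huge segments. Siblings would share roughly three quarters, more broken up.

Next I want a view that needs no imputation: pseudo-haploid mismatches divided by overlapping SNPs along each chromosome. Calling the tomb's unrelated average b, I expect b, 0.75b and 0.5b for zero, one and two shared copies. The mean won't help, since both relationships give 0.75b. What counts is whether the trace stays there or spends long stretches at all three levels.

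I'll begin at 1 Mb and widen until sqrt(p(1−p)/n), for mismatch rate p and n SNPs, is well below 0.25b. Secure pairs of each type with similar coverage will be my references.

If the two views agree, they outrank k0. If they clash or are too noisy, I'll write "first degree, unresolved".

Siblings go on one row, and parent and child on successive rows. For direction I'll use relatives: barring inbreeding, a child is related to both parents' families, while each parent is unrelated to the other's. Death before puberty would exclude a parent, but these adults' ages settle nothing, so direction may stay open.

Last, I'll test the tree against everyone's pairwise sharing and inspect runs of homozygosity, since close inbreeding would shift my expectations.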